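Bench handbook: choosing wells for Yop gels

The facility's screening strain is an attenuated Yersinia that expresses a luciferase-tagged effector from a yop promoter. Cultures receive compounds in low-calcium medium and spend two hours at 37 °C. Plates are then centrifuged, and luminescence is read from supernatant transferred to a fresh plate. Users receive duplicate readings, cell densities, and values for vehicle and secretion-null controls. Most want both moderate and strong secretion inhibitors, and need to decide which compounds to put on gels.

Choose hits from the luminescence readings, and run gels only on those hits.

1. Use the supplied readings as the primary screen. Moderate inhibitors can vanish when light reports only yop promoter activity, because transcriptional feedback appears to require a strong secretion block. Here the light comes from tagged effector in the supernatant. A partial block lowers it without any feedback, so another library-wide assay is unnecessary.

2. Correct for cell density and calculate 1 − (sample − null)/(vehicle − null). This puts all plates on one inhibition scale and keeps poor growth from looking like activity.

3. Set the cutoff from replicate variation and retest the compounds that pass. Moderate effects lie closer to the noise, so they need to repeat.

4. Add each hit to untreated supernatant, and separately check bacterial viability. Luciferase inhibitors and toxic compounds also reduce light.

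5. Confirm the survivors on gels of native effectors and translocators, because one tagged substrate may not represent them all.

6. Test confirmed compounds for translocation and host cell toxicity, since broth readings establish neither.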